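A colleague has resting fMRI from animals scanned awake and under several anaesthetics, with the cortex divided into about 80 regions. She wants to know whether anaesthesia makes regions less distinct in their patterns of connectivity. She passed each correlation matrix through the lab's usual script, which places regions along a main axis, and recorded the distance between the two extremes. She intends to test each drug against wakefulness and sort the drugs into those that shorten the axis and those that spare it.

That sorting could label a drug as sparing the axis when the pipeline has simply missed the contraction. The usual diffusion map settings keep 10% of each row and use normalized angle similarity. With so few regions, they can overlook changes in principal gradient range that appear with a cosine kernel or a denser matrix.

Lost contrast is a plausible, untested reason. Only about eight connections per region survive, and normalized angle, 1 − arccos(c)/π, turns cosine similarities of 0 and 0.5 into 0.5 and 0.67.

I would revise her analysis as follows.

1. Fix a primary pipeline before testing any drug. Cosine at 10% density with alpha 0.5 is reasonable.
2. Vary kernel and density widely, since these choices matter most. Run normalized angle at 10%, 50% and 90% density, which is BrainSpace sparsity 0.9, 0.5 and 0.1. Include denser cosine runs, although the benefits may not add. Alpha makes little difference.
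3. Confirm that every affinity graph is connected. Sparse cosine graphs can fragment, and eigenvalues near one inflate range under λ/(1−λ) scaling. If that happens, raise density for all scans.
4. Compare maximum minus minimum only under identical settings. Report standardized effect sizes for every variant, without choosing by p-value.
5. Check that the direction agrees across variants and, if the data allow, that contraction reverses with arousal but not with a control intervention.
6. Examine the second gradient's range and also dispersion, the summed squared distance of regions from their centroid across three gradients. For tracking arousal, consider eigenmode-based hierarchical integration too.

This advice rests on few animals and one parcellation, without a direct test between pipelines. Her own table of variants will show how much the settings matter in her data.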